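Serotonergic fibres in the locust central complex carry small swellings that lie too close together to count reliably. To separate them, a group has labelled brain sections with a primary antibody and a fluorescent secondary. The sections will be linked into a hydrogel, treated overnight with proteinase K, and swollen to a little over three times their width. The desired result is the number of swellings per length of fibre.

A swelling is counted only if it stands out from the background. Its brightness is proportional to its dye content divided by its volume. Processing lowers the content, while expansion raises the volume more than thirtyfold. Going straight from digestion to water can therefore hide faint swellings and lower the count.

Dye added after digestion escapes the processing losses. It needs only something to attach to, and proteolysis may leave both recognizable targets and pieces of the first antibody. It follows that the digested gel is worth staining again.

Remove the enzyme with PBS and repeat the original primary incubation unchanged. Wash, repeat the secondary, wash once more, and then expand. This adds four days or longer.

Experience with this step is qualitative, and it may not hold for this epitope. From one brain, prepare gels stained once, restained with both antibodies, restained with secondary alone, and never given primary. Under matched imaging conditions, subtract background and multiply mean intensity by the expansion factor cubed. If full restaining beats secondary alone, fresh primary probably contributes. Omit the round if only background rises.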